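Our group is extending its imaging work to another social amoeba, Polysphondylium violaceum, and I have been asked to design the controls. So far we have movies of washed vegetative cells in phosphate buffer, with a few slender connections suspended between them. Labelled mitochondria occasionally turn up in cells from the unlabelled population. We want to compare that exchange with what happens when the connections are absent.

I can't assume that any actin inhibitor will remove these bridges. In the related Dictyostelium, 10 µM latrunculin B raises nanotube abundance by a factor of about 25, and tubes also appear in 5 µM latrunculin A. Microtubules may be their scaffold. The choice there is 50 µM cytochalasin D, which suppresses tubes even when latrunculin B is included. That knowledge is limited to vegetative Dictyostelium in HL5, so for my species and buffer it is only a starting point.

First, I'll prepare four dishes containing solvent, 50 µM cytochalasin D, 10 µM latrunculin B, or the two together. With stocks of 20 mM cytochalasin and 10 mM latrunculin, every dish needs bringing to 0.35% DMSO.

Second, I'll allow 30 minutes at 22 °C and image without washing, since the latrunculin response can fade within half an hour of removal.

Third, I'll keep the cells alive, as fixative could destroy what I'm counting. I'll take stacks in 0.3 µm steps over at least ten fields per condition on three separate days, aiming for about 1,000 cells per condition.

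Fourth, I'll count thin links that run at least partly above the glass. Actin labelling could miss them, so I'll use brightfield and a membrane dye, imaged before it is internalized. I'll calculate 100 × tubes / cells and 100 × connected cells / cells. A zero in 1,000 cells would give a 95% upper limit near 0.3 tubes per 100, assuming independence.

Fifth, I'll judge suppression. Many tubes with latrunculin and essentially none in either cytochalasin dish would validate the control. If latrunculin induces nothing here, I'll need enough tubes in solvent alone to make their disappearance convincing. If tubes survive cytochalasin, I'll adjust dose or timing and recount.

Finally, I'll subtract exchange under validated cytochalasin treatment from exchange in solvent. The drug may also hinder crawling and engulfment, so I'll label that difference cytochalasin-sensitive and try to film a mitochondrion making the crossing.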